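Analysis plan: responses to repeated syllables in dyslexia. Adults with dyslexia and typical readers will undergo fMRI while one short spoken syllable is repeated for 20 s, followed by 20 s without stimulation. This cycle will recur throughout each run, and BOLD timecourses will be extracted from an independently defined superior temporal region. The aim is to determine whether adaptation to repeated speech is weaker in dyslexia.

The BOLD response to a brief stimulus ends in an undershoot, and during a block successive undershoots accumulate. Groups with equal onset responses and equal adaptation can therefore reach different plateaus. Because neither an early-late difference nor a ratio corrects this, our inference will depend on the post-block response.

**Measures.** Signals will be scaled to percent change from the mean of the 4 s preceding each block, after verifying recovery in that interval. Participant means will be computed at 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset) from onset. We will confirm these windows with both groups pooled, keeping the transient ahead of 8–12 s, where undershoot may already intrude.

**Initial contrasts.** Group differences and confidence intervals will be reported for each window and for sustained minus transient.

**Decisive contrast.** Unless the intervals exclude a meaningful offset difference, we will retest the sustained response in subgroups matched on offset amplitude. The regression sustained ~ group + transient + offset will supplement this. Unadjusted estimates will be retained, since adjustment may remove real effects sharing a cause with the undershoot.

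**Simulation.** An event with amplitude 1 for one second, then −0.20 for three seconds, will be convolved with a single-gamma filter peaking at 5 s and then with our syllable train. No adaptation will be included. Only the negative amplitude will be tuned to approximate each group's offset, and we will inspect whether a sustained gap emerges. As the parameters are not unique, this check is qualitative.

**Interpretation.** Differing transients will raise the possibility of differing gain. Matching transients with a higher plateau and shallower undershoot in dyslexia will not justify an adaptation claim. A gap persisting with comparable transients and offsets will make weaker adaptation more credible, although both mechanisms may operate.

**Limitations.** Support for this approach is modest, and the effect varies with region and timing. Undershoots may be vascular and will not be taken as proof of inhibition. Positive offsets would require a separate account.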